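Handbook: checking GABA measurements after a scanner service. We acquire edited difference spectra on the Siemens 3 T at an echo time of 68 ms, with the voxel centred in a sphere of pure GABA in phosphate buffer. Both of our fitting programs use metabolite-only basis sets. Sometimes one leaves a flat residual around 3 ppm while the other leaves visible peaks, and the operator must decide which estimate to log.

In living brain, macromolecules supply about half the edited 3.0 ppm peak. A model omitting them can flatten its residual by widening GABA over both them and a neighbouring 3.2 ppm feature. This sphere contains only GABA and buffer, so there are no such tissue signals to absorb, and the usual procedure holds.

1. Check phase and frequency alignment, because errors distort the subtraction.
2. Log the estimate with the flatter residual, because leftover peaks here indicate misfit.
3. Compare it with the prepared concentration, because that tests accuracy directly.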